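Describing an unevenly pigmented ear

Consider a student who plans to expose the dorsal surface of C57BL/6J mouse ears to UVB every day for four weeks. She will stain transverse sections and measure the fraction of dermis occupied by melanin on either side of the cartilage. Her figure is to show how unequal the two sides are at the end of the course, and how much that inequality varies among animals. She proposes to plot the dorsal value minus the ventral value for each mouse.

Her calculation is the right one. A comparison between faces goes wrong when the shaded face is made to stand for untreated skin. In this strain, repeated dorsal UVB raises dermal melanin on the exposed face while taking the shaded face below the level in unirradiated mice. The gap therefore exaggerates how much melanin the exposed dermis has gained, and measuring that gain requires separate, unirradiated animals.

The student, however, wants the gap itself. A rise on one side and a fall on the other both make an ear more unequal, so both properly belong in her number. Neither face is being asked to represent what the ear would have looked like without UVB.

She should outline the dermis on each face, leave out the epidermis, and apply the same scoring rule to both sides. She then takes one difference per mouse and shows the individual values with their mean and confidence interval. The figure can go ahead as proposed, with its axis labelled as the dorsal–ventral difference in dermal melanin area fraction.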